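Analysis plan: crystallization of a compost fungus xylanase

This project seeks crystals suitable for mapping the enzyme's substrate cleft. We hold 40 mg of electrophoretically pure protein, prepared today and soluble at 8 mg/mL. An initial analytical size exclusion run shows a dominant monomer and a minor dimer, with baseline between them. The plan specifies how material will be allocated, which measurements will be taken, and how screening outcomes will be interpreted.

Rationale. We will not allocate screens by initial peak size. Slow association can make a minor dimer the principal form after several refrigerated days, and crystals may come from just one freshly isolated form. Because support for this expectation is limited, we will measure the change and screen both.

Allocation. We will retain 20 mg at 4 °C and 8 mg/mL, avoiding dilution, which favours monomer. The other 20 mg will be fractionated today, with intermediate fractions excluded, and each pool plated immediately. Unused protein will be flash-frozen in small aliquots.

Primary measurement. The retained stock will be analysed daily for no fewer than three days at fixed concentration and injection volume. We will report dimer fraction = dimer area/(dimer area + monomer area), together with void area and total recovery. Little change overnight will not justify stopping.

Decision rules. Preparative separation will take place once the fraction plateaus. Increasing void area or decreasing recovery will bring it forward. Reducing and nonreducing gels will assess proteolysis and disulfide linkage. If the fraction never moves or the enzyme degrades, later batches will not be aged.

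Screening. Plates will be ready before the column starts. Both pools will be concentrated and dispensed directly after elution, with identical screens, mass concentration and temperature. No holding period will follow this final separation.

Pool stability. Samples of each pool will be rerun on days one and three. Interconversion will not be grounds for merging, since slowly exchanging forms still enter drops as different samples. It will instead restrict all further trays to freshly separated or promptly frozen enzyme. One thawed aliquot per pool will be checked chromatographically.

Interpretation. Every outcome will be recorded against species and time since elution. A hit that fails to reproduce will be retested with newly fractionated protein before any condition is changed. Trays will be followed for several months to catch late crystal forms.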